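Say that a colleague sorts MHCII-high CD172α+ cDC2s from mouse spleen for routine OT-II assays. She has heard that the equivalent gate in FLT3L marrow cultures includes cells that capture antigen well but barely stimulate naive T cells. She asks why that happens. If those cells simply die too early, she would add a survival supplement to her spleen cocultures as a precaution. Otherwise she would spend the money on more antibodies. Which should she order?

The identity of those cells is better understood than their weak priming. In marrow cultures they are CD115+ CX3CR1+ precursors, descended from common DC progenitors and pre-cDCs rather than monocytes. They already express high MHCII and can fill roughly half the cDC2 gate. They do survive poorly alongside T cells, but that is only a possible, partial explanation for the priming defect. She therefore cannot count on a supplement, which would also leave any mixture unseparated.

She should order antibodies to CD115 and CX3CR1, plus CD83 if she needs to distinguish mature from immature cDC2s. Whether spleen shows the same pattern is an open question that she can test by staining an unstimulated sample, with fluorescence-minus-one controls.

If her gate contains hardly any double-positive cells, and the antibodies label fresh marrow monocytes, she can carry on as before. If it contains many, she should compare double-positive, double-negative and unsplit cells for survival and OT-II priming. Should the double-positive cells prime weakly, sorting CD115− CX3CR1− cells is the first remedy to try.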